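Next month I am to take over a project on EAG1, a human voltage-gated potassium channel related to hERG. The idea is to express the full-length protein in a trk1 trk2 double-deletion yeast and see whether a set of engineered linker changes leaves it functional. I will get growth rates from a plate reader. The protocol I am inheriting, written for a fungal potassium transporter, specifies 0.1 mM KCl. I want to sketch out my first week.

The usual move would be to keep the inherited medium and treat no growth as no function, but a working channel may need far more potassium than an efficient transporter. Full-length hERG fails to rescue below 2 mM KCl, yet succeeds at 5 and 10 mM. That is thin evidence from one strain, with labs reporting different outcomes, and it doesn't establish a range for EAG1. I have to measure that in our yeast and medium.

I'll grow up unmodified EAG1 and empty-vector cells at 100 mM KCl, rinse them thoroughly with pure water, and set up replicate induced cultures from 0 to 100 mM. They should match at the top, which just tells me they're healthy. I want the biggest repeatable rate gap with the vector curve still flat, moving up if neither grows and down if both do.

At that level, a nonconducting EAG1 that is made and delivered to the surface normally must fail to rescue. If all this holds, I'll test the linkers there. Otherwise I'll check expression and switch to another functional assay.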